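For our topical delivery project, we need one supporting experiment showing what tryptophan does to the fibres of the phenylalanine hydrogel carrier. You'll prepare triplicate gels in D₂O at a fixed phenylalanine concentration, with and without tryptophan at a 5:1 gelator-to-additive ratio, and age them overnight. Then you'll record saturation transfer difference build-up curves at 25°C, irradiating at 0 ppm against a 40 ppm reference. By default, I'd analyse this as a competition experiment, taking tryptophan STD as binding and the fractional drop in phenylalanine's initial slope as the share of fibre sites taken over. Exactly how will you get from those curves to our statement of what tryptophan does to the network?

I'd first calculate the fractional STD, (I₀ − Isat)/I₀, for resolved protons of each amino acid, fit each gel's build-up to STDmax(1 − exp(−kt)), and take STDmax × k as the initial slope. That largely removes relaxation bias. Direct irradiation is little concern, since neither solute resonates near 0 ppm, while the very broad fibre resonances can be saturated there.

Tryptophan STD would then support reversible contact with the network. Converting the phenylalanine slope into occupancy, however, requires a fixed population of sites with unchanged exchange kinetics. Here phenylalanine is both the ligand and the material of the fibres. We observe its dissolved pool, whose slope depends on the size of that pool, the exposed fibre surface and the exchange rate.

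Tryptophan is present during assembly and could change all three. If it dissolved some fibres, there would be less surface supplying saturation to more free molecules, and the slope would fall without any sites being taken over. Thicker bundles or slower exchange could do the same. One additive per five gelators is ample to perturb growth, and neither fixed total concentration nor triplicates excludes this.

The 40 ppm spectra can help, because rigid fibres contribute essentially no sharp signal. I'd record them fully relaxed and calibrate against an external concentration standard, obtaining dissolved amounts directly and immobilised amounts by difference. More dissolved phenylalanine would indicate less network, while missing tryptophan would suggest incorporation or precipitation. I'd then multiply each slope by its dissolved concentration to allow for pool size. Any remaining change in phenylalanine transfer would indicate altered surface availability or exchange, with competition only one possible cause.

The risk of mistaking remodelling for displacement is too large to report a share of sites taken over. Our statement would say whether tryptophan contacts the fibres, how much it changes the fraction of phenylalanine assembled, and whether saturation transfer from the network changes.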